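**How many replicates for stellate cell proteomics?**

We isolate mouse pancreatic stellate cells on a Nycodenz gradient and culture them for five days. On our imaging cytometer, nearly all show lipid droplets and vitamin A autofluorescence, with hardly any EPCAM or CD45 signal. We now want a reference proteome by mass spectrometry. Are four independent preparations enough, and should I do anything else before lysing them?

**Best answer**

Before lysis, co-stain an aliquot of each preparation for GPM6A (mesothelium) and SCA1 (stellate-type fibroblasts), and count each against all nucleated cells. Mesothelium from the pancreatic surface can travel with stellate cells through the gradient and appears to pass the vitamin A gate too. Droplets, EPCAM and CD45 won't expose it, so perhaps a third of your cells could be the wrong type. That figure is thinly supported, which is why you need your own count. Confirm by qPCR for Msln and Upk1b against the fibroblast genes Dpt and Ly6a.

If mesothelium is appreciable, sort retinoid-positive, SCA1-positive cells lacking F4/80, CD31 and CD45, then retest. Msln and Upk1b should drop steeply while Dpt remains. At least 90% SCA1-positive and under 5% GPM6A-positive is a sensible, though unvalidated, target. Compare Acta2 with unsorted cultures, as sorting may activate the cells.

Four preparations is a reasonable start, but replication cannot remove a contaminant they all share, and the spectrometer cannot tell which cell supplied a peptide.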